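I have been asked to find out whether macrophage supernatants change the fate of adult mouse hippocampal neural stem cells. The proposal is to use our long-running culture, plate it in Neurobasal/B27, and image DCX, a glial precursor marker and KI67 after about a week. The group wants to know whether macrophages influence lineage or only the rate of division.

What would I conclude if only KI67 moved? I could not yet say "division only". There is a human embryonic stem cell-derived neural line that gives exactly that picture with serum-free monocyte medium in Neurobasal/B27, yet raises DCX and A2B5 in KnockOut DMEM/F-12/B27. At passages 20–30, it also lacks the A2B5 rise while retaining the DCX one. My species and secreting cells are different, so I have grounds for a check, and the plate will have to tell me whether any of this carries over.

I need an early vial, with below passage 10 as a borrowed starting point. I also need serum-free supernatant from macrophages whose viability I have confirmed. Both bases will share one plate, each receiving 25% supernatant, 25% identically incubated cell-free medium or an inducer known to work on mouse cells. I will change 80% on day 4 and count total and positive cells on day 8, since losing unstained cells could mimic differentiation.

I will run this pilot first and choose the main experiment's medium from it.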